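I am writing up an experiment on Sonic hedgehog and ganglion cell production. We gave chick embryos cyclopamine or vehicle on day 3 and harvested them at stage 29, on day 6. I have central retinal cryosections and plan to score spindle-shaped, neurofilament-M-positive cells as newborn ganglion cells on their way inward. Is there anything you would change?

Scoring neurofilament-positive spindles is traditional, but it inflates ganglion cell numbers. Amacrine, horizontal, bipolar and photoreceptor precursors all make neurofilament-M for a while, and the first two also migrate inward. RA4 shares this weakness.

Use Hu C/D, which shows migrating cells well, together with Prox1. At matched central locations, count Hu-positive cells without Prox1 at every depth. Because you harvested on day 6, remove any that stain for choline acetyltransferase, or verify the result with Brn3a. The first cholinergic amacrine cells escape the Prox1 filter and may express Hu.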